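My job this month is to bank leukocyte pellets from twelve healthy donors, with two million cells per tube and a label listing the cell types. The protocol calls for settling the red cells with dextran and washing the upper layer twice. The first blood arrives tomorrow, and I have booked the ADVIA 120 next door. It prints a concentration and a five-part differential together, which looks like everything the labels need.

The printout is built from two measurements, nuclear features in the baso channel and enzyme staining in the peroxidase channel. Dextran isolation spares the first but makes neutrophils shed myeloperoxidase, pushing some into the monocyte gate. If a sample held 60% neutrophils and 6% monocytes, misreading one neutrophil in ten would double the monocytes on my label.

So I will record each donor's count and differential before adding anything, then isolate gently with consistent timing. From the suspension report I will take the baso total and ignore the differential, even without flags. Aliquot volume is cells wanted divided by concentration, so five million cells per mL would call for 0.4 mL.

Composition will come from flow cytometry with lineage markers, because a cytospin is imprecise for scarce monocytes. I will multiply each fraction by two million and write the method on the label.

I have no established misclassification rate to correct with. Tomorrow I can check for degranulation by looking for a neutrophil cloud that shifts left while the baso pattern holds still.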